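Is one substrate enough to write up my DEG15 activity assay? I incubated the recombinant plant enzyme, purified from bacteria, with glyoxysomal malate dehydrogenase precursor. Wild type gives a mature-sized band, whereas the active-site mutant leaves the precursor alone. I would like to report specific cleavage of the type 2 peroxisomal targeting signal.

With that substrate, you can report only that your DEG15 is proteolytically active. The mutant shows which enzyme made the cut, but says nothing about selectivity. This particular presequence comes off unusually easily, and both unrelated proteases and the general protease form of DEG15 can leave a convincing mature band.

Repeat the experiment with fresh enzyme and radiolabelled precursors of thiolase and glyoxysomal citrate synthase. Try three-hour and overnight incubations at 30°C, comparing 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA. Claim specificity only if each precursor gives a sharp band matching its mature marker, with none in the mutant or buffer lanes. Inhibition by chelators is useful supporting evidence.

You may well see neither processed. Soluble bacterial DEG15 can lack the specific activity even with both additives, and that is no reason to fall back on your first substrate. Move to complementation of a deg15 knockout plant instead.

These reaction conditions have not been shown to sustain native processing, so test them with plant-derived dimer if any is available.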